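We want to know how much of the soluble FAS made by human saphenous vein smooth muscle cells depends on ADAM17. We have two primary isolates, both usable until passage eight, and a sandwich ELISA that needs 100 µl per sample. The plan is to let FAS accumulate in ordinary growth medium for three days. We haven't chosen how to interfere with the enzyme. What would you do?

You will be estimating an enzyme's share from what disappears when you interfere with it, over a long period without stimulation. Any contribution that your intervention misses gets credited to other enzymes, so the tool can determine the answer.

For FAS in vascular smooth muscle, the convenient tools err low. BB-94 at 10 µM and GM6001 at 50 µM can leave most release in place even when replaced every day, although ADAM17 contributes substantially. Why is unresolved, but a negative result with either cannot eliminate it.

Build the study around stable knockdown. Introduce two independent lentiviral shRNAs separately, starting at one infectious unit per cell with magnet assistance, and include untransduced, empty-vector and non-targeting controls. Wait 48 hours, select for 48 hours in about 1.2 µg/ml puromycin, adjusted by kill curve, and rest the cells for another 48. Collect for 72 hours, confirming depletion at each end. Back this up by testing whether overexpressed TIMP-3 inhibits where TIMP-1 and TIMP-2 do not. With at least three biological replicates, normalize FAS to cell number and report 1 − (knockdown ÷ non-targeting control) for each isolate.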